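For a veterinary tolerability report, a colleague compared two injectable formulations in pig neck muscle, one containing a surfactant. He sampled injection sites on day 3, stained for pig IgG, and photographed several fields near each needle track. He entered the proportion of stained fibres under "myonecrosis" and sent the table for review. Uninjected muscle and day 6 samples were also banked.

As it stands, the table supports a claim about permeability only. A surfactant might let IgG into fibres that later reseal, making one formulation look more destructive than it is. Widespread uptake with apparent survival can occur in injured mouse muscle with reduced autophagy, although that evidence is narrow and may not carry over to pigs.

Scan entire sections, including tissue well away from the track, alongside adjacent H&E. If staining stays within the infiltrated lesion, conventional counting is adequate. Otherwise, have a blinded reader divide the stained fibres. Those matching uninjected muscle in size and shape, with peripheral nuclei and no inflammatory cells around them, belong under "leaky". Those surrounded or invaded, usually small or distorted, belong under "necrotic". Express each as a percentage of all fibres, and tally doubtful and regenerating fibres apart.

Finally, section the equivalent area in the banked day 6 tissue. Mature, IgG-free fibres with peripheral nuclei and dystrophin at the membrane argue for resealing. Small fibres with central nuclei and embryonic myosin argue that the originals died.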